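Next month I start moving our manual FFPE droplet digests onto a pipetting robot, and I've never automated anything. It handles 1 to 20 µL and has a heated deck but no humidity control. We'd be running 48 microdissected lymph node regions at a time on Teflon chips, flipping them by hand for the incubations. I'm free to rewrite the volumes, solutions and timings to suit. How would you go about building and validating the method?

Build the method around evaporation, and keep your manual chemistry at first so that you can trace any differences to the robot. Dispense with the deck unheated, and incubate the flipped chips over 96-well plates, where trapped vapour limits drying. If your volumes need scaling up, start with 13 µL of plain 25 mM TEAB for 40 minutes at 90 °C. Cool, replace lost water, add 20 ng trypsin/Lys-C in 2 µL, digest for an hour at 37 °C and stop with 2 µL of 5% formic acid.

That recipe omits DDM, which can lower identifications in drops hanging from Teflon, where there is probably little adsorption to prevent. This may not hold in every lab or tissue, so check five matched regions with and five without it before fixing the recipe.

First make a rigid chip holder, teach the positions and run dye in your real buffer, since any detergent changes both dispensing and how drops hang. Pipette slowly, keep transfers at 2 µL or more and disable blowout. Aim for a volume CV below 5%.

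Next, rehearse all 48 positions without tissue, weighing chips between steps to set water top-ups and inspecting the edge drops. If losses exceed about 20% despite top-ups, move the hot step to a sealed PCR plate.

Then digest one bulk lysate in a checkerboard with blanks to reveal position effects and carryover. Finally, compare robot and manual preparation on matched regions from adjacent sections, six each on three days, keeping follicles and paracortex separate. Accept identifications within 10% of manual, similar missed cleavages and median protein CVs below 20%.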